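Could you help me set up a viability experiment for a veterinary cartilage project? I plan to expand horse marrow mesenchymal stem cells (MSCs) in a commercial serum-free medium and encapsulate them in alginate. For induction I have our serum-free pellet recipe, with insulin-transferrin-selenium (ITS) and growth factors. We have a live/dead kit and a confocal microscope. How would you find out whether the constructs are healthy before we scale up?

Test the induction medium in the gel first, because success in pellets does not guarantee survival after encapsulation. Human marrow MSCs expanded in the defined medium SPE-IV differentiate as pellets in serum-free ITS medium but die in it in agarose. For those cells, adding 5% SPE-IV from embedding keeps viability good at day 10 without preventing differentiation.

Neither the death nor the rescue is established for horse cells, alginate or your expansion medium, so treat the following as a starting point.

1. Cast a few alginate gels from a single batch of cells.
2. Give half your pellet medium alone. Give the others that medium with 5% of your own expansion medium, beginning at encapsulation and continuing at each change.
3. On day 10, apply the live/dead stain to intact gels and compare the groups. Releasing the cells first could add damage of its own.

Use the MSCs themselves for this check. Chondrocytes appear to survive the unsupplemented medium in agarose, so they could be a misleading substitute. Let the day-10 images decide whether you keep, adjust or omit the supplement when you scale up.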